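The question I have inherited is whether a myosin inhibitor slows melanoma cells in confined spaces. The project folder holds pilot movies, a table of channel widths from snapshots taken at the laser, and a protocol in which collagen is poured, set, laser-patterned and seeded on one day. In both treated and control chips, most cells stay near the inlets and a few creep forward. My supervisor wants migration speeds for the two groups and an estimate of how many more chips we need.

Before calculating speeds, I need to know that these cells had channels to move through. The protocol writes into newly set collagen, where the laser's bubbles leave openings that shut as the gas disappears. The tabulated widths may therefore describe bubbles, and the creeping cells may be invading closed tracks. More chips made this way would not answer our question.

I will remake them, keeping the set gel hydrated for around 24 hours before patterning and tuning the dose on equally aged gel at the same depth. I will aim for 8 µm, because narrower lumens hinder entry and 12 µm ones admit several cells together. When all gas has cleared, possibly two hours later, I will record widths by confocal reflectance. Only channels that carry 0.5 µm beads before seeding will count.

The one-day wait is thinly documented and specific to 4 mg/ml rat-tail collagen, so the beads will be my check that it suits our batch. Then I can assign verified chips to drug or vehicle and size the experiment from those speeds.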